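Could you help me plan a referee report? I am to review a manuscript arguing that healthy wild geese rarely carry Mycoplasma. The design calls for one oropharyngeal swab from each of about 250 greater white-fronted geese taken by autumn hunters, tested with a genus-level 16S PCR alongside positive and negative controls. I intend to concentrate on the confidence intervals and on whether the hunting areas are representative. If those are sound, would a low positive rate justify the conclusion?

Ask for cloacal swabs before accepting any claim of rarity. In healthy, hunter-killed white-fronted geese, most birds are PCR-positive at the cloaca and almost none at the throat. This design would therefore produce a low rate even where carriage is common. The organisms may live mainly in the cloaca and reproductive tract, or throat swabs from shot birds may pick up too little material.

Narrow confidence intervals will not rescue the conclusion, since more throat swabs only give a more precise throat detection rate. Clean controls show that the assay works, but cannot show that the right site was sampled.

Request that the authors run the same PCR on cloacal material from these birds, if any was stored, or on cloacal swabs from a new hunting sample. One swab per bird will do, as the throat adds few or no carriers. They should present the result as detected carriage. Without such samples, their title and conclusions must be restricted to detection in the oropharynx.

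Recommend major revision, with cloacal testing as the condition for any statement about how common carriers are.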